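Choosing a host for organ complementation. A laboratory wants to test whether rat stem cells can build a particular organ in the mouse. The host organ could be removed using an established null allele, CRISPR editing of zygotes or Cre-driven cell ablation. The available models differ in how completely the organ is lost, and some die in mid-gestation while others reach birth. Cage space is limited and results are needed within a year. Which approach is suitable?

An established null allele is the best choice, provided that it removes the organ completely, lets the host survive until the organ can be scored, and is available as live mice. A consistent phenotype makes rescue convincing, which justifies getting only one null in four embryos. If the organ is negotiable, the Pdx1-null pancreas is the best-proven host for rat cells.

Zygote CRISPR is better when importing and expanding a line would take more than about four months, or cages cannot support a colony. Cas9 protein with two or three guides can make most embryos null, but mosaicism and in-frame alleles can leave host tissue, so first confirm organ loss in about 20 uninjected embryos.

Cre-driven ablation is better when no gene removes the organ cleanly, or the null dies too early from defects elsewhere. It usually needs two lines and can leave surviving host cells, so it suits this deadline mainly when both are already in house.

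A workable year would run as follows.

1. In months one to three, obtain the host while testing two or three labelled rat lines in wild-type blastocysts, at six to eight cells each. Look for contribution to the target lineage, since an empty niche is unlikely to help cells that never reach it.
2. In months four to six, confirm organ loss and show that mouse ESCs rescue it, so that a rat failure can be interpreted.
3. In months six to ten, inject about 150 to 200 blastocysts with the best rat line. Collect before birth, which saves cages and avoids losing dead pups to the mother. If the organ needs high rat contribution, as the kidney does, collect at E13.5 and score against tail chimerism, because such embryos tend not to survive beyond about E14.5 even when the null itself reaches birth.
4. Keep the remaining time for histology and one repeat.

Favour a gene that acts within the organ's own progenitors, because losing a secreted signal lets donor cells rescue an organ still made of host cells. Genotype with mouse-specific primers or sorted host cells, so that rat DNA cannot disguise a rescued null.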